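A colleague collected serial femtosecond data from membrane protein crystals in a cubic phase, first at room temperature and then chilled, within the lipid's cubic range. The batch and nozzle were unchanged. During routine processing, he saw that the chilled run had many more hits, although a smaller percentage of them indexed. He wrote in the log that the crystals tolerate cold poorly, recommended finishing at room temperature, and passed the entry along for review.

The recommendation rests on the wrong denominator. He should first divide indexed frames by all collected frames, which may well favor the chilled run.

A chilled cubic phase can become stiff enough to leave the nozzle wider and pile up where the pulses would normally snap it off. With more material in the beam, hits can about double. More of them contain several crystals and resist indexing, yet the total indexed still grows.

To test this explanation, he should take each run's hit fraction H and calculate −(1 − H)ln(1 − H)/H, the expected share of hits with just one crystal. Indexing near that value is consistent with overlap. Indexing far below it calls for a search for false hits or damage.

This behavior is not widely documented, so he should also average dozens of stream widths from beam-on video at each temperature, inspect unindexed hits for superimposed lattices, and compare merging statistics from equal numbers of patterns. If the stream is thicker and quality holds, he can stay cold and try multi-lattice indexing before any dilution.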